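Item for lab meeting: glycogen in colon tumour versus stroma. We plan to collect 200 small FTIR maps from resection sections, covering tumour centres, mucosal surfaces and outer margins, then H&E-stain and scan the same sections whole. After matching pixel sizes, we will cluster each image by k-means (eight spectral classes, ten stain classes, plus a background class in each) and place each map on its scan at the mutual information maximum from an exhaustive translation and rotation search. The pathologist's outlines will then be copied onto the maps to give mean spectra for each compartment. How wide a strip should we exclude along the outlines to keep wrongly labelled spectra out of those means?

We would normally size the strip from infrared blur, outline precision and a pixel or two of registration error. That presumes each map is nearly in the right place, which in turn presumes that the highest mutual information marks its true position.

Using the same section removes differences between serial cuts, and distortion from staining should be modest across a small map. An exhaustive search also ensures that we find the global maximum. But must that maximum be correct?

Let us take a map from a fairly uniform tumour centre. At its true position, the scan may contain only one or two stain classes. Mutual information cannot exceed the entropy of that patch, so the correct score is low. Meanwhile, k-means still divides the spectra into eight classes, perhaps following a thickness gradient. Somewhere among millions of placements, those bands may line up with layered mucosa or a tissue edge and score higher. Nothing in the score requires tissue to match tissue, so even alignment with the background class earns credit.

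Our surface and margin maps have a related weakness. Their strongest feature may be the division between tissue and empty slide, which fits many stretches of the perimeter, even with tissue and background swapped. Masking background would help, but would leave the ambiguity of uniform tumour and repeating glands.

We cannot say how often this will happen, but a misplaced map could be millimetres away and inherit entirely wrong labels. Trimming its boundaries would leave those labels in place, diluting or biasing the glycogen difference while still producing plausible means.

No strip width protects us against that risk, so we should change the placement before collecting. We will record each map's stage coordinates against landmarks visible in the scan and allow only local refinement around that position. We can then measure residual error at independent landmarks in a subset from all three regions, and set the strip to that error plus the optical blur.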